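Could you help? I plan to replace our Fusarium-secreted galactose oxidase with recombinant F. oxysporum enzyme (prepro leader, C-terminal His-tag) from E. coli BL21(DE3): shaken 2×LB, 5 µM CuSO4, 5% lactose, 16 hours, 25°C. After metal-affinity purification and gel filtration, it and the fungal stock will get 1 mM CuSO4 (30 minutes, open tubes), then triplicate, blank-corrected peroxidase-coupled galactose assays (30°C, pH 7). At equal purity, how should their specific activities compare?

The assay responds to dye oxidation by hydrogen peroxide, so it counts only enzyme that has copper, the tyrosine-cysteine crosslink and the oxidised radical. Immature molecules add protein mass without adding signal. If half the recombinant enzyme lacked the crosslink, its specific activity would halve, and if all of it did, the rate would sit at the blank.

Incomplete maturation is plausible at harvest, since 5 µM copper in rich medium supplies little to the bacterial cytoplasm. However, crosslink formation and prosequence removal are self-processing reactions that need copper and oxygen, with no fungal accessory enzyme. Treatment with 1 mM CuSO4 in open tubes supplies both, and also fills vacant sites in the fungal stock. A severalfold deficit would require most of the soluble, gel-filtered protein to remain immature after this treatment. A modest residual fraction is more likely.

Carried-over copper could also affect the signal by oxidising dye or consuming peroxide. An enzyme this active normally needs extensive dilution, however, and a thousandfold dilution would leave only 1 µM copper. Blanks with matching copper account for background colour, and free copper cannot mimic rapid galactose turnover at pH 7. Contaminating catalase could hide peroxide, but little should survive both columns. Peroxidase itself helps activate galactose oxidase, which benefits both preparations.

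The specific activities should therefore be broadly comparable, making the recombinant enzyme a reasonable replacement. Exact equality is not assured, particularly if the stock comes from another Fusarium species with somewhat different kinetics. Initial rates should be compared at the same galactose concentration and aeration, and the replacement dosed by its measured units.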